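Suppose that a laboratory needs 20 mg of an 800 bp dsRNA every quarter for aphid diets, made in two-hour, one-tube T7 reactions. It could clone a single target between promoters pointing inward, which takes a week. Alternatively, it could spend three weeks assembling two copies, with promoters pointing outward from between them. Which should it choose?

The designs differ in whether moving enzymes must meet. Two-way traffic on a single track invites blockages, whereas traffic moving apart does not. In the first construct, polymerases making opposite strands probably hinder each other, so the fortnight saved on cloning would be paid for in reagents every quarter.

Choose the second, which yields about three to seven times as much in vitro. Leave about 225 bp between the promoters, and arrange the targets as direct repeats, since inverting one would produce the same strand twice. End each transcription unit with three terminators, and linearize in the backbone. Transcribe 250 fmol per 20 µL at 37°C, then digest with DNase and RNase T1 before purifying. Terminated, trimmed RNA contains fewer apparent multimers than run-off RNA. Calculate the quarterly reaction volume from the full-length yield of a pilot.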